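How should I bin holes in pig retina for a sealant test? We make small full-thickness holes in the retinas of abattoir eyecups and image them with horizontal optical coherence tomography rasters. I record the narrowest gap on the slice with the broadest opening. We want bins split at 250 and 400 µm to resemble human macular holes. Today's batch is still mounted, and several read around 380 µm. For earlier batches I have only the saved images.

Scan today's batch in more directions before you unmount it. The size you want is the narrowest gap through the retinal depth, taken along the hole's widest meridian. If an oval hole lies at an angle to your raster, even the best slice understates it. Closer lines only improve your chance of crossing the center.

In human macular holes, the widest meridian is off-horizontal about three quarters of the time, and standard rasters fall short by roughly 50 µm. A shortfall half that size would put your 380 µm specimens in the wrong bin.

1. Secure the eyecup and manually center about 24 radial sections on the hole. Redo off-center scans, as they can overstate elongation.
2. Display both axes at the same micrometer scale, using a calibration valid for your preparation, and pick the widest meridian.
3. Measure its narrowest gap parallel to the pigment epithelium, ignoring any loose cap of tissue. Bin on this number as it stands.
4. Divide the gap at right angles by that number. If your holes consistently give ratios near one, they are round and orientation matters little.

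Treat the earlier batches as approximate lower bounds. The human offset has limited support even in patients, and your holes may have different shapes. Scan fresh specimens both ways, calculate the mean radial-minus-horizontal difference, and check whether it varies with size. Use that to assign probable bins, leaving demonstrably round holes alone. Report each raw value and scan mode too, and use raw horizontal values when comparing with work measured horizontally.

Finally, reread coded images a few weeks later. Plot each pair's difference against its mean, and take twice the standard deviation of the differences as your repeatability. This describes your caliper placement, but it cannot reveal a long axis that you never imaged.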